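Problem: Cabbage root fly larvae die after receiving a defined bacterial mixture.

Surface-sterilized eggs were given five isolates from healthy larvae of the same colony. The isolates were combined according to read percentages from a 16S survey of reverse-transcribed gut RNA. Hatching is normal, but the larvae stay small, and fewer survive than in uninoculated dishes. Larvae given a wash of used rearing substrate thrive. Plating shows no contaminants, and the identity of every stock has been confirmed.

Likely cause: RNA survey reads arise from copies of ribosomal RNA, so a cell packed with ribosomes contributes more than a cell with few. Ribosome content depends on taxon and growth state. The profile can thus overstate the leader, understate its neighbours, or change which taxon ranks first. Mixing cells to match it builds that distortion into the inoculum.

Survival below the germ-free level signals harm, which missing benefits alone cannot explain. The same five strains may support larvae in different proportions, so correct the ratios first.

Remedy:

1. Extract total DNA from replicate pools of healthy guts with a bead-beating soil kit. Sequence a 16S region such as V3–V4. This change of template is the most important step.
2. Match the dominant genera to isolates from this host. Calculate share = member's mean relative abundance ÷ sum for all chosen members. Rescaling raises the leader's share, so include more members if it lands far above the surveyed range.
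3. Choose the total dose from plate counts of the natural feeding substrate. A starting point borrowed from onion maggots is 1 mL at 10^7 colony-forming units per mL for 100 sterilized eggs.
4. Grow each strain separately, adjust all to the same viable density in nutrient-free buffer, and combine volumes according to the shares.
5. Measure survival and weight alongside natural-community and germ-free controls, counting each dish as one replicate. Do not rely on hatching, which can look normal with a harmful mixture.
6. Culture the guts of survivors to check composition, because larvae may retain the ratios they were given. If they still do poorly, reduce the dominant member before replacing any strain.

Limits: Support for this remedy is narrow, and other laboratories' findings are mixed. DNA also counts dead cells and is biased by gene copy number. Check your own colony through step 5, and by sequencing DNA and RNA from the same pools and comparing leading and rare taxa at equal read depth.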